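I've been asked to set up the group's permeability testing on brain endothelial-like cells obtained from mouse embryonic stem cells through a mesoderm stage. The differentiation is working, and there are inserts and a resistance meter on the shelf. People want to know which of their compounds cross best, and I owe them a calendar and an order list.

My calendar needs a full week between seeding and transport. The two-day interval familiar from human iPSC cultures would catch these cells unsealed, inflating permeability and blurring comparisons. I'll order collagen IV and fibronectin for coating, because laminin-511 yields around half the resistance. Then I'll arrange daily feeds with retinoic acid and follow resistance, keeping batches that look weak early on. Testing starts when readings stop climbing, somewhere in days 5–10. Evidence across cell lines is lacking, so our first batch will establish our own time course.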